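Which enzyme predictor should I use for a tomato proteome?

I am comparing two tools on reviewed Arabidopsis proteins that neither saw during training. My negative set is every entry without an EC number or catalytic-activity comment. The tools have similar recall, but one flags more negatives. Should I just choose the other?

Entries lacking those two annotations can still describe enzymes, so the tool flagging more may be finding real catalysts.

Ignoring predictions, grade all negatives using names, families, Gene Ontology terms and cautions, screening first for pseudoenzymes, inhibitors and noncatalytic subunits. Separate explicitly annotated enzymes, likely enzymes, supported nonenzymes and uncertain cases. Compare each tool's flagged fraction per grade, then compare their rates on supported nonenzymes with and without the uncertain cases. Extra calls in the enzyme grades suggest mislabeling, though homology-based annotations can also be wrong. Extra calls on supported nonenzymes are probably mistakes.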